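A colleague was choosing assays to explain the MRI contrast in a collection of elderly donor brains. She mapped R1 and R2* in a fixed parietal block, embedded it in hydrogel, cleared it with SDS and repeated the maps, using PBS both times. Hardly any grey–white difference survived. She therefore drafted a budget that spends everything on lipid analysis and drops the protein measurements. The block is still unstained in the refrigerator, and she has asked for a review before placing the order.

Rescan the block after equilibration in 47.5% 2,2′-thiodiethanol (TDE) before dropping any assay. SDS clearing can leave tissue swollen, even in PBS, and up to threefold dilution could hide a protein contribution. TDE shrinks it back, so contrast may partly reappear. Check that both tissues regain their starting volumes, then calculate each rate's loss in each medium as one minus the ratio of final to baseline white-minus-grey contrast. Recovery is not well established, and TDE affects relaxation itself, so scan a vial alongside. The PBS maps alone cannot justify a lipid-only budget.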